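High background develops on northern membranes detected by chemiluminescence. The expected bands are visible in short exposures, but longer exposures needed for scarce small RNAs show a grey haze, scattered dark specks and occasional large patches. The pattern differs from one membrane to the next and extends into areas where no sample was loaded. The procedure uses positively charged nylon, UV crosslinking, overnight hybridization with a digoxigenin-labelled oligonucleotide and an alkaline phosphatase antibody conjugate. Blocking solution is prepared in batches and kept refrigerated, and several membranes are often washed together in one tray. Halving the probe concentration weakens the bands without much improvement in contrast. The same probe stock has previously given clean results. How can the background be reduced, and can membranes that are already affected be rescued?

Suspect the detection reagents and handling first. Stored block can grow microbes with phosphatase activity, causing haze, while antibody aggregates cause specks and overlapping or drying membranes cause patches.

Make fresh block and filtered buffers. Spin the conjugate for five minutes at 10,000 × g and dilute from the top, 1:20,000 for CDP-Star. Wash membranes individually in clean trays, twice for 15 minutes after antibody, and keep them wet. Restore your original probe concentration.

To locate the problem, take blank membrane pieces through detection with old or fresh block, with and without antibody. Signal without antibody implicates contamination.

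Membranes that stayed wet are often recoverable. Try longer washes and fresh substrate, then, if necessary, strip in 0.1% SDS near boiling, reblock and reprobe. Dried-on patches may be permanent, so rerun those samples.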